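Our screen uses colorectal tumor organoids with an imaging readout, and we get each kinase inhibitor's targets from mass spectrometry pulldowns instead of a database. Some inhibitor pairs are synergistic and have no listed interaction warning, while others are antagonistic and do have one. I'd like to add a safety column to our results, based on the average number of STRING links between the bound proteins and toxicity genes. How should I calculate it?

I would fill that column with enrichment after a random walk. Measuring the targets yourself does not make path length a measure of harm. Synergistic pairs lacking warnings generally have smaller raw separation from toxicity genes, and from disease genes too, so your favorites could look the most dangerous.

Pool both inhibitors' bound proteins and give them equal shares of p₀. Build the normalized adjacency matrix W from STRING links above 400, then update p ← 0.5Wp + 0.5p₀ until stable. Rank everything except the seeds, keeping genes above the bend where the curve is farthest from the line between its ends. Feed these into positive-tailed, preranked enrichment, with colorectal cancer and toxicity sets kept separate, each containing 5–500 genes.

Test the normalized scores between groups by rank-sum, both ways. Flagged pairs should lean toward general toxicity and liver injury, and synergistic pairs toward disease. Don't rely on cardiotoxicity or neurotoxicity scores, which can remain reversed, and inspect their overlap with cancer genes. Label the column exploratory, because warnings are mostly generic and yours coincide with antagonism.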